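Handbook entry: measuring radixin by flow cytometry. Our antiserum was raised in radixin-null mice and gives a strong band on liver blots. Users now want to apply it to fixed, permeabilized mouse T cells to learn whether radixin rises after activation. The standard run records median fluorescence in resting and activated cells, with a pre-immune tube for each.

1. First blot resting and activated T cells beside liver for radixin, ezrin and moesin, using purified standards. Where radixin is scarce, an abundant relative can supply all the fluorescence.
2. Test the serum against purified ezrin and moesin. Knockout mice can make antibodies to relatives they still express, and pre-immune tubes cannot reveal these.
3. Run radixin-null T cells identically, because blots cannot establish specificity in fixed cells. Any fluorescence that remains is not radixin.
4. Until these checks pass, report only antiserum binding, since its source is unknown.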